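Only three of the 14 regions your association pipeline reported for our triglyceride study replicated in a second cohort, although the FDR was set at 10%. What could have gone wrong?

My first suspect is limited replication power, since discovery effects are inflated by winner's curse. Check in this order:

1. Estimate expected replications using shrunken effects and the second cohort's carrier counts. If that predicts three or four, and directions mostly agree, meta-analyse or add samples.
2. Confirm that the cohorts match on ancestry, rare variant coverage, log transformation, fasting and lipid medication. APOA5, LPL and GCKR make good positive controls.
3. Look for discovery artefacts by retesting with batch, ancestry and relatedness adjustment, and inspecting signals driven by a few carriers.
4. Check calibration by simulating traits with known causal variants on your genotypes. A 10% FDR across windows needn't hold for merged regions, so filter by region if it is inflated. Hidden Markov model knockoffs scored by marginal window p-values can also exceed the target. If the scan used those, try sequential regression knockoffs and recheck.

Meanwhile, report the other eleven as unconfirmed.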